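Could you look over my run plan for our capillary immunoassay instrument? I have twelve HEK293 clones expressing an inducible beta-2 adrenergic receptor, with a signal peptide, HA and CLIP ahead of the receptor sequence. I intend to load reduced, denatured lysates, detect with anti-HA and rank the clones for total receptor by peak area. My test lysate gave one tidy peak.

Your HA tag sits between a signal peptide and CLIP, where anti-HA can miss mature, N-glycosylated receptor even after denaturation. That tidy peak could be a minor immature pool.

Detect with an anti-SNAP antiserum that recognizes CLIP. Include parental cells and a clone given about 6 µM tunicamycin throughout induction. Receptor peaks should be absent from the parent, and the mature peak should give way to a smaller species with tunicamycin. Rank clones by (mature area + immature area) / loading signal. Evidence for this failure is limited to one construct, so compare both antibodies on identical lysates.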